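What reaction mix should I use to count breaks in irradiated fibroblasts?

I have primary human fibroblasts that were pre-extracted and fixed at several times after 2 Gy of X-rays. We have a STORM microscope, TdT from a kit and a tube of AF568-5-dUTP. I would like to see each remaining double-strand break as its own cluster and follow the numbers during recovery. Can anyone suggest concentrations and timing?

Most people would start with an apoptosis TUNEL mix, run for an hour with surplus natural dNTPs to space out the dyes. That loses signals when you count single breaks. The likely reason is that the natural nucleotides outrun the bulky labelled one, leaving some tails without any fluorophore. Get as many ends labelled as you can before thinking about brightness.

**Use 50 µM dye-dUTP against just 10 µM total dNTPs, and incubate for 12 hours at 37 °C.** Make up about 100 µL per coverslip in TdT buffer, including roughly 4 µL of kit enzyme. Keep the chamber dark and thoroughly humidified. Afterwards, wash three times in PBS, block for 30 minutes and do any immunostaining.

These amounts have only qualitative support from a single laboratory, so try several dNTP levels and durations on replicates of one time point. Settle where counts minus background stop climbing and a no-enzyme coverslip stays dim. Since TdT also tails other 3′ ends, confirm that irradiation increases chance-corrected overlap with MRE11. Report detected breaks, because the fraction you still miss is unknown.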